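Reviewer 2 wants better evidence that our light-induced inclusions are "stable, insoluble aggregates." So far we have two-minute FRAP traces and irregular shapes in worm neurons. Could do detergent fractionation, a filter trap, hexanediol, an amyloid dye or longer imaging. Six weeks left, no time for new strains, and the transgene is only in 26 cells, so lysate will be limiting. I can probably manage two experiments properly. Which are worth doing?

I'd do longer imaging and detergent fractionation, because they test the reviewer's two words, "stable" and "insoluble."

1. Follow inclusions after the light goes off, for example at 0, 6, 12, 24 and 48 hours, with 15 to 20 worms per point in three replicates. In worm neurons, TDP-43::Cry2olig inclusions can show no FRAP recovery yet dissolve after roughly half a day in darkness. Evidence for this is mixed, so check your own strain. Include age-matched dark animals and a tag-only strain if you have one. Handle them under red light and use separate cohorts to avoid reactivation. Add some 15 to 30 minute FRAP traces in the same sessions, though even these can't establish permanence.
2. Harvest at lights-off, before inclusions can dissolve. Extract lit and dark worms with RIPA, spin at about 100,000 g for 30 minutes, wash the pellet, and dissolve it in a small volume of urea/SDS buffer. Blot matched proportions of input, supernatant and pellet. Start with several thousand synchronized worms per sample, and check this week that you can detect the protein in diluted input.

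If the blot is too faint by week two, switch to an amyloid dye such as X-34, which needs no lysate, though a negative result won't exclude amorphous aggregates. A filter trap has the same material problem, and hexanediol is hard to interpret through the cuticle.

Without a convincing fractionation, I'd drop "insoluble" and call them "persistent inclusions with little molecular exchange," assuming the imaging supports that. If they dissolve, replace "stable" with their measured lifetime.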